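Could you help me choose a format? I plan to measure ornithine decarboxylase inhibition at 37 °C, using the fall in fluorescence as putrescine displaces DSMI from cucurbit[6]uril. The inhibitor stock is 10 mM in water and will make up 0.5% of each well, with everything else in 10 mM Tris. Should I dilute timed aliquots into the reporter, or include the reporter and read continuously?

Whenever a stock goes in by the percent, I ask what comes with it, because an abundant additive can matter despite binding weakly. A detergent meant to keep a protein soluble, for instance, can lower its melting temperature, probably by clinging to the unfolded form.

Your reporter has such a weakness. DMSO competes with the dye for its host, so a 0.5% addition of a DMSO stock would remove about nine tenths of the signal. But that requires DMSO in the well, and your stock brings only water.

Read continuously, then. Aliquots would cost you sensitivity and time points for no gain. Give the controls the same volume of water, include the usual inhibitor wells without enzyme, start the reactions with ornithine, and compare initial slopes.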